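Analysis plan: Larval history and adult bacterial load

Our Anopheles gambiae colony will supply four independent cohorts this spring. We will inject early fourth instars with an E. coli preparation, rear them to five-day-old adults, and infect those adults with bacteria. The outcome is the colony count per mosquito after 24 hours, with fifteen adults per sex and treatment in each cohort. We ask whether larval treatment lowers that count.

The primary contrast will be live E. coli against sterile LB. Heat-killed cells avoid carryover but may confer no protection, so relying on them risks a false negative.

Larvae will receive 69 nL containing about 34,000 colony-forming units of a fresh, tetracycline-sensitive laboratory strain, verified by plating. Secondary groups will be untreated, given heated culture (95°C, 10 minutes), or given 1 µm carboxylate-modified microspheres (0.2% solids in PBS). Adults will receive a similar dose of resistant E. coli, and tetracycline plates will exclude the larval strain.

We will model counts by treatment, sex and their interaction, blocking by cohort, because males carry heavier loads. We expect live cells and beads to reduce loads by more than half, with killed cells resembling controls. That pattern would support a need for persistent stimulation, an explanation that currently has limited evidence. If both fail, we will check injection delivery.

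Unchallenged adults will provide hemocyte counts and homogenates for antibiotic-free plates. Surviving larval bacteria or elevated hemocytes will be reported as transstadial immune activation, since strict priming requires a return to rest.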